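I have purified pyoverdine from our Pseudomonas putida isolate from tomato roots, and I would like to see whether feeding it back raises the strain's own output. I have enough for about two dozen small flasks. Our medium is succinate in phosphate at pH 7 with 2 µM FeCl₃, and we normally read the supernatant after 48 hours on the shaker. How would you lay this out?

Change the iron source first. With FeCl₃, untreated cells are short of iron and make plenty of pyoverdine. Your supplement would relieve that shortage and could lower output despite being an inducer. Fresh ferrous sulfate can keep the control quiet for the full 48 hours in air, with no chelator.

1. Dispense iron-free medium into acid-washed flasks and add 0, 1 or 10 µM pyoverdine.
2. Dissolve 27.8 mg FeSO₄·7H₂O in 100 mL water, filter at 0.2 µm, and immediately add 2 mL per liter, giving 2 µM. This order lets pyoverdine catch iron before it precipitates.
3. Prepare a matching FeCl₃ series and an unsupplemented 1 µM ferrous control, with everything in triplicate.
4. Inoculate lightly and shake at room temperature for 48 hours.
5. Divide supernatant A400 (1 cm) by 0.019 and subtract the micromolar dose.

This baseline is established for only one strain, so verify growth with negligible pigment and titrate iron if necessary. If 1 µM iron alone represses, induction by your lowest dose is hard to explain by sequestration.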